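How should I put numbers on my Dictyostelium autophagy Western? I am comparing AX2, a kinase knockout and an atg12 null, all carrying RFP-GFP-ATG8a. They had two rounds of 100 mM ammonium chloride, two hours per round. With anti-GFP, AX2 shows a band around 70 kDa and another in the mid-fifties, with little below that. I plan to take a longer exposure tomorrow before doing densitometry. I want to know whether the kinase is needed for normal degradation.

Your current exposure may already contain what you need. The band in the mid-fifties is probably RFP-GFP, the roughly 54 kDa piece left when ATG8a is removed. Under these conditions it can be the only detectable cleavage product. If you dismiss it as an intermediate and chase free GFP at 27 kDa, you could end up comparing background with background and miss the kinase's effect.

Check the predicted size with your linkers, then probe for RFP. Both bands should light up, whereas an ATG8a antibody should recognize only the upper one.

On an unsaturated anti-GFP image, subtract background and divide the lower band by the sum of the two. A reproducibly smaller value than in equally treated AX2 suggests a degradation defect, though it is not a rate measurement.

This pattern has not been established across constructs or treatments, so let your atg12 null confirm the assignment. Its lower band should be weaker, but need not vanish. Should the longer exposure reveal free GFP, count it in both product and total only if it also depends on autophagy.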